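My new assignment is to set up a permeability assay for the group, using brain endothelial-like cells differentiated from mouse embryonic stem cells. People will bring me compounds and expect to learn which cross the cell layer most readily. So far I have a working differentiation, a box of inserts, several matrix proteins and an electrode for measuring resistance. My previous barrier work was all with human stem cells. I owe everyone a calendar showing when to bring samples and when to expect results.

My old habit of assaying two days after seeding will not carry over. Mouse ES-derived layers are still loose then, and I would largely be measuring gaps between cells, making poor and good penetrants hard to separate. Resistance should climb for about a week and then hold for several days.

So the calendar says to seed on day 0, bring samples on day 7 or 8, and expect results after analysis. Someone must feed the inserts every day, weekend included, with 10 µM retinoic acid throughout. Weak readings on days 2–3 are no reason to restart.

Laminin-511 is tempting because brain endothelium makes it, but it would cost me about half my resistance. I will use collagen IV at 80 µg/mL with fibronectin at 20 µg/mL.

Since this guidance rests on one laboratory's line, my first batch will be a time course, with laminin-211 alongside. I will plot (resistance − blank) × area and choose the flat stretch within days 5–10. Every later run gets a size-matched, non-transported control to reveal leakage.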